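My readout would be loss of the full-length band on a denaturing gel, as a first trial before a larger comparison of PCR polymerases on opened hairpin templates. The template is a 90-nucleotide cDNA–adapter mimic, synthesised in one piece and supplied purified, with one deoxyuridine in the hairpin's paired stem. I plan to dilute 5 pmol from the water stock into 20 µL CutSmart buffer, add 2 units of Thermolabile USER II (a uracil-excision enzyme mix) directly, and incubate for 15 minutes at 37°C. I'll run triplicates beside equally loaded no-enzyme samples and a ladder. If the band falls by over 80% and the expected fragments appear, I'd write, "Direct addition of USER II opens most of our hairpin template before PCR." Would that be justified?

Let's see whether the enzyme can act on this substrate first. USER II removes the uracil and then cuts at the abasic site. That second step prefers duplex DNA, and your uracil is in the paired stem, which should fold readily in CutSmart. Two units for 5 pmol is a reasonable dose, and purified DNA from water brings no ligation reagents to inhibit it.

Could the band disappear for another reason? Nonspecific degradation or sample loss wouldn't produce fragments of the expected sizes, and the equally loaded no-enzyme lanes cover breakdown of the starting material. Because the template was made in one piece, there are no unligated pieces to mistake for products. An intact hairpin can run oddly if it stays partly folded, but the control shows where it runs.

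The less obvious difference is that only treated samples contain abasic sites, which could break during gel preparation and flatter the enzyme. Strong alkali or prolonged boiling would do that. Brief heating in near-neutral formamide should break only a minority, though, and to turn less than half cleavage into over 80% loss, it would have to break more than 60% of what remained. That leaves room for your word "most".

Then there's "opens". A nicked stem may stay paired at 37°C, but the covalent link is gone, so the pieces can separate when PCR denatures them. That is the relevant sense here, and a denaturing gel tests it. Whether each polymerase amplifies the product well belongs to your later comparison, and your sentence doesn't claim that.

So go ahead as planned, keeping the gel denaturation brief and free of alkali. If the triplicates show over 80% loss with the expected fragments, your sentence is justified.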